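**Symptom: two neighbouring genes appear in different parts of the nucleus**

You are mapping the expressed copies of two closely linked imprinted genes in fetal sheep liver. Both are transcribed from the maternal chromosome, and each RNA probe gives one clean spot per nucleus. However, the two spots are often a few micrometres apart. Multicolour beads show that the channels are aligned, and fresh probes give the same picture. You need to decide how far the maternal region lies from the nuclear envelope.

Such spots form wherever enough transcript collects, whether at the gene or somewhere else after release. At least one of yours may therefore be away from its source. Repeating the stain cannot tell you which, since displaced RNA can be bright and reproducible.

To find out, test each transcript against its own DNA. Hybridize a biotinylated probe to undenatured, 3D-preserved cells, alongside an RNase control, and develop with tyramide. Permeabilize again briefly, denature, and add a locus probe in another colour. In confocal stacks showing both alleles, calculate d = √(Δx² + Δy² + Δz²) in micrometres between the centres of the RNA spot and the closer allele. Record the distribution and the fraction within your resolution-based cutoff, for instance 1 µm.

If one transcript consistently adjoins a locus, let it identify the maternal copy, and measure from that DNA signal to the envelope. Drop any transcript that is often distant, because even the closer allele may not have produced it. If both fail, report the maternal region's position as undetermined until you have validated another tag.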